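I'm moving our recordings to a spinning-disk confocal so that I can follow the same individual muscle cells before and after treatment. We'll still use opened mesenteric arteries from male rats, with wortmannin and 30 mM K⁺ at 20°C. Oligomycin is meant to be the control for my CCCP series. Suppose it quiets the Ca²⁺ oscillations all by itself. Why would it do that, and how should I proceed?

Oligomycin does suppress oscillations in that preparation, and at least part of the reason is that it raises reactive oxygen species (ROS). Changing microscopes won't alter this. ATP loss may contribute as well. CCCP produces a similar trace by a different route, since the antioxidant MitoTEMPO blunts only oligomycin's action. Experience varies between laboratories, so confirm the pattern in your cells.

Assign separate arteries to vehicle, 1 µM oligomycin or 1 µM CCCP, and duplicate all three conditions with 10 µM MitoTEMPO. Keep the intervals and laser exposure identical. Cells in vehicle or MitoTEMPO alone need to remain active through the last recording. Image total ROS in parallel, because relying on a superoxide dye can hide the increase.

If the antioxidant preserves oscillations by more than its solo effect explains, keep that part of the inhibition out of any claim about ATP. If it fails to, check that it really blocked any ROS rise. Then measure ATP in each condition where the cells remain inhibited.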